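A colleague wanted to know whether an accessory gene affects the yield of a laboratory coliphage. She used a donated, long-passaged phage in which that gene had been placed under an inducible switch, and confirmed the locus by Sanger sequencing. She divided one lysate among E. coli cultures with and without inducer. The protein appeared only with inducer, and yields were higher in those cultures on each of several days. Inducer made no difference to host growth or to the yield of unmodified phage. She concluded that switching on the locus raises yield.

The customary approach is to verify the edited locus and credit it with any difference in growth. Its weakness appears when two separately propagated stocks, such as a mutant and its rescuant, are compared. They may carry different mutations elsewhere, so both working stocks need whole-genome sequencing before the edit gets the credit.

Here, however, a single lysate supplied both arms. Whatever variants accumulated during its long history went equally into the induced and uninduced cultures, and variants common to both cannot alone account for a difference between them. There is no second stock whose ancestry needs testing for this comparison. Her controls also address the obvious alternative, a general effect of the inducer.

She should analyse the experiment as planned. For each day, she can divide the induced yield by the uninduced yield, average the logarithms of those ratios, and report the back-transformed mean with its confidence interval. Her conclusion stands for this stock, with the ordinary qualification that the switch may also affect genes transcribed downstream. No additional sequencing is required.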